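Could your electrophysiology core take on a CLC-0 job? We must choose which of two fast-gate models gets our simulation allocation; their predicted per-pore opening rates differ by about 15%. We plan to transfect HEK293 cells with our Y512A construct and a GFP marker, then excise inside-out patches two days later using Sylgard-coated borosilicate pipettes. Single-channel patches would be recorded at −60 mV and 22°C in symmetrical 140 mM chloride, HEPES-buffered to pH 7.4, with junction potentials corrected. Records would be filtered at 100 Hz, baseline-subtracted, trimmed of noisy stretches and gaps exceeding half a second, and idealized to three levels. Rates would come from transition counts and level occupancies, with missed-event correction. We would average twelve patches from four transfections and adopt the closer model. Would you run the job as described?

With only 15% between the predictions, a systematic error of roughly half that could send us to the wrong model, so let's check that our rate means the same thing as theirs. Voltage, chloride, pH and temperature all affect the fast gate, but these are fixed and junction potentials are corrected. The 100 Hz filter hides events shorter than roughly two milliseconds. That is a concern, although fast-gate dwells are typically longer and missed events are being corrected. Endogenous channels should be recognizable because they lack the two equal conductance steps.

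Now let's draw the three levels. At the top both pores are open, and in the middle one is open. At the bottom, either both fast gates are shut or the common gate has closed both pores together. The models describe only the fast gates, yet the current looks identical. Removing gaps over half a second assumes that common-gate closures are nearly always longer than that. We cannot safely borrow that assumption from wild type, because Y512 lies at the central chloride site, close to the gating glutamate, where a mutation could well change common gating.

Any shorter common closures stay in our records and count as time spent waiting for a fast gate to open. As a rough illustration, with an open probability of 0.7, the two pores accumulate 0.6 seconds of closed time per second. Adding just 50 milliseconds of common closure raises that to 0.7 with few extra openings, lowering the apparent rate by about 14%. Averaging twelve patches preserves this bias, and missed-event correction does not address it.

I would make the recordings with one change to the analysis. We should take the opening rate from middle-to-top transitions divided by time at the middle level, still corrected for missed events, because the common gate must then be open. I am unsure how frequent short common closures will be, but confident that the original analysis risks falsely favouring the slower model.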